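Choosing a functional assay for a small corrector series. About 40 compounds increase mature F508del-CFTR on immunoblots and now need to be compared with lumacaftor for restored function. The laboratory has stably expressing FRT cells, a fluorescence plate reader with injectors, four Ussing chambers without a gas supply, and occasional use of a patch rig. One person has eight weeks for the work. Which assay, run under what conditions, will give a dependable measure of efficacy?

I'd rank the series by halide-sensitive YFP quenching, then confirm the best six in the Ussing chambers. Allow three weeks to introduce YFP-H148Q/I152L, two to screen and three to confirm.

Treat for 24 hours at 37°C, running triplicate dose responses with vehicle and 3 µM lumacaftor on every plate. Wash into PBS, stimulate with 10 µM forskolin and 50 µM genistein, inject iodide PBS and compare initial quench rates across three days.

The chambers need no gas with HEPES saline at 37°C, pH 7.4. Include about 3.6 mM phosphate in both baths, since omitting it can reduce corrected F508del currents. Make a basolateral to apical chloride gradient with sodium gluconate, as phosphate needs apical sodium to help, and report current blocked by 10 µM CFTRinh-172 relative to lumacaftor.

If YFP expression stalls, screening all 40 at one concentration in the chambers is feasible.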